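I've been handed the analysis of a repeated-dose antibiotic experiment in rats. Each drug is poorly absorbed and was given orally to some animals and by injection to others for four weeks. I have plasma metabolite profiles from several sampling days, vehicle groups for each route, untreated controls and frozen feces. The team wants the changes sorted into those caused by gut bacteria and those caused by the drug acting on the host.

Plasma metabolites that depend on gut bacteria can fall even when the antibiotic is injected. Poor absorption and renal clearance don't prevent some drug from reaching the intestine, and repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid much as oral dosing does. If I simply take oral minus injected, I may cancel part of the microbial effect and assign it to the host.

I need a separate expectation for each marker. Hippuric acid will probably fall by either route, up to about fivefold orally, but it also depends on host glycine conjugation. Secondary bile acids may fall by both routes, usually less after injection. Rising taurine-conjugated primary bile acids point more selectively to gut exposure, although their staying flat won't clear an injected arm.

So I'll test each injected arm before using it.

1. I'll match each route to its vehicle and confirm consistent fasting and sampling times. Cholic acid can vary a thousandfold among controls, so any follow-up needs sizing from pilot variance.
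2. I'll request fecal drug levels and community composition for both routes, remembering that metabolites can move while composition barely does.
3. I'll calculate log10(value / median of concurrent untreated controls), fit treatment and day as fixed effects with animal as a random effect, and contrast each arm with its vehicle.
4. I'll cluster the contrast t-values of responsive metabolites by Ward's method.
5. I'll check kidney injury markers before blaming bacteria for hippuric acid changes, since vancomycin and streptomycin can be nephrotoxic.

The decision that matters most comes last. If an injected arm groups with the oral arms and several secondary bile acids fall repeatedly, I won't subtract it as a systemic baseline.

The evidence for these expectations is thin and limited to male rats, and delivery through bile is only a hypothesis. Our fecal assays should show whether drug actually reached the gut.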